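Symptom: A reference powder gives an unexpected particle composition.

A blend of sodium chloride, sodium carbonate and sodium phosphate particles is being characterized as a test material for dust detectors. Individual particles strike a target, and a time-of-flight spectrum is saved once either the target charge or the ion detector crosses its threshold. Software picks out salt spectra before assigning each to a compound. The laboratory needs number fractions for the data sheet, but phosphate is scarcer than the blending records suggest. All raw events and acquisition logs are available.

Suspect that phosphate particles are being lost before compounds are assigned. An ion that starts a recording is omitted from it, along with all lighter ions. In sodium salts this is usually Na⁺ at 23 u. Software can still recognize chloride and carbonate from their clusters, but may reject phosphate, which lacks them. The main fix is to count within impact-triggered records only. Demanding stronger signals or better high-mass coverage leaves the gap untouched.

1. Read the selection rules to see whether only some compounds depend on the sodium line. If all are recognized equally well in both modes, no restriction is needed.

2. Label each record as impact-triggered or ion-triggered, using the logs or the presence of the earliest lines. Tally each compound by mode.

3. Compute f, the impact-triggered share of accepted salt spectra. If all k phosphate records are impact-triggered, the coincidence has probability f^k. If most are, sum the binomial probabilities of that many or more.

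4. If the association is strong, take the N impact-triggered salt spectra and let k be the phosphate count among them. Enter p = k/N on the data sheet, with standard error √[p(1−p)/N]. For a handful of particles, give an exact binomial interval. The increase can reach 1/f, or about threefold when a third of the records qualify.

5. Rebuild compound ratios from that same subset. Actually recount the carbonates, because scaling the old carbonate-to-phosphate ratio by f is only approximate.

6. List the unrestricted phosphate fraction as a cautious low value, and check whether it changes your verdict on the powder.

7. Test the explanation, since direct evidence for it is lacking. Cut impact-triggered traces so that they begin just above Na⁺, and note which compounds are still accepted. Also inspect rejected ion-triggered traces for the phosphate pattern at 125, 165 and 187 u.

8. Record the assumption that every compound is equally likely to trigger on impact. If phosphate does so more easily, the revised fraction is too high.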